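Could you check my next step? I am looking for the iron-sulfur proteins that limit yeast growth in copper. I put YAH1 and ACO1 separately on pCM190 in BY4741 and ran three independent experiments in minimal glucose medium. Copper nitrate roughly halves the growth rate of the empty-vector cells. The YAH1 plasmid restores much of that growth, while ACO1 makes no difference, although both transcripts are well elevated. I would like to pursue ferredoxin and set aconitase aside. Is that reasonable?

Yes, go ahead. I would distrust a negative from a Hap1-proficient host such as W303, where spare mitochondrial capacity may make extra protein redundant. I would also distrust one from an antioxidant mutant, where protection can vanish or reverse. Your BY4741 already has a mild Hap1 defect and retains its antioxidant genes, and the ferredoxin result shows that your assay can detect rescue. You have no reason to change strains.

Calculate each growth rate as ln(2)/doubling time and subtract the matching empty-vector rate, with and without copper. Divide each improvement by its fold overexpression, then report that extra aconitase gave no detectable protection under these conditions. That does not establish that aconitase escapes damage.

Next, test ferredoxin directly, since a target's pathway neighbors can also improve growth. Preload cells with iron-55, wash out the label, and incubate with or without copper. Immunoprecipitate the protein and count its label, correcting for recovery. If copper removes iron, finish by checking whether extra ferredoxin restores Rli1-dependent ribosomal subunit export.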